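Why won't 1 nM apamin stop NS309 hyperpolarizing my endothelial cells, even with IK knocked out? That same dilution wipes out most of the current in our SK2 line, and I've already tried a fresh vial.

Your apamin concentration is most likely too low. Endothelial cells mainly use SK3 (KCa2.3), which is less sensitive than SK2. Reported IC50 values are roughly 0.1 nM for SK2 and 1 to 10 nM for SK3, so 1 nM can silence your SK2 line while leaving half or more of the endothelial current. Voltage also understates block, because a small remaining potassium conductance can hyperpolarize a high-resistance cell almost fully.

Use 100 nM apamin, going to 300 nM for intact vessels. Preincubate for 15 to 30 minutes and keep it in the NS309 solution. Adding 0.1% BSA limits peptide loss to tubing, although it will foam in a bubbled bath. Keep NS309 around 0.3 to 1 µM, since off-target effects increase at higher concentrations.

If the response survives, try 100 nM to 1 µM UCL1684 as an independent SK blocker. Then add 1 µM TRAM-34 to check for leftover IK, particularly if the knockout is conditional or a pooled population. Should it resist both, run a matched DMSO control and use voltage ramps to see whether the NS309 current reverses near the potassium equilibrium potential. SK3 knockdown would then settle its identity.

There's no need for another vial, as your SK2 result shows that the apamin works.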